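Does a fuller cell mean a faster supply? Give fly cells fluorescent dextran to measure their fluid intake, and they begin expelling it within minutes. Latrunculin A, which disrupts actin, slows both movements. After long labelling, treated cells can be as bright as controls despite taking in much less.

Or give hydroxyurea to the microbe Sulfolobus. DNA copying slows, and most DNA precursors become more plentiful relative to RNA precursors, probably because manufacture continues while demand drops. In each case, the level depends on the drain as much as on the tap.

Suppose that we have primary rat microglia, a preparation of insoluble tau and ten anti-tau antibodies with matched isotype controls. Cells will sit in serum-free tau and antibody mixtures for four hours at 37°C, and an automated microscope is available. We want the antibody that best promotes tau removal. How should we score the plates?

Our treatments can alter both ends of a process whose middle is all we see. Open the drain wider and the level can fall even as inflow rises. Here engulfment is the tap, and lysosomes do what expulsion and DNA copying did in our examples. Rewarding brightness could therefore reward failed disposal. With dextran, a very brief pulse solves the problem, but we cannot assume that early tau staining reflects entry alone.

In mouse microglia, IgG1 that engages Fcγ receptors can leave roughly half the control staining. Prevent that engagement and you get about twice control, probably because complexes still enter and then persist. For rat cells, we must test the direction.

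Premix tau with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C. Detect it with a rabbit antibody against a distant epitope, and divide spot area per viable cell by the isotype value. For candidates that dim cells, look for a rebound with an effectorless variant, and check that tau leaves the medium. If both hold, rank by one minus that ratio, across doses and three preparations.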